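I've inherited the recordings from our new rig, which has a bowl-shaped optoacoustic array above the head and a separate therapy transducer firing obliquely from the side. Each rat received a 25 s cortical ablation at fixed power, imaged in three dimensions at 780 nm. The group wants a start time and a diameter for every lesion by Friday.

I shouldn't outline the brightest region. Coagulated brain scatters more, probably losing light, so the core can finish with less gain than its surroundings. I need to find interrupted heating. I'll average fractional change from baseline in ellipsoidal shells aligned with the oblique beam, then fit A(1 − exp(−t/τ)) to power-on frames only. Shells that rise above noise, reverse and fit poorly (initially R² < 0.95) give a rough diameter. The innermost downturn gives probable onset. Findings elsewhere are mixed and may not transfer, so anyone using these notes should check against stained sections.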